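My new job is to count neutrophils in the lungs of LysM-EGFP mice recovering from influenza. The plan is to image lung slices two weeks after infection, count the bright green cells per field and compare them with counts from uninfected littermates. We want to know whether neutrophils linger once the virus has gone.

In this strain's spleen, neutrophils outshine monocytes at rest, but the two become indistinguishable by brightness during established systemic Listeria infection. Recovering lung may or may not behave similarly, so my count could include monocytes.

I'll stain lung cells from about three recovering and three uninfected mice for viability, CD11b, Ly6C and Ly6G (clone 1A8), gate both subsets without EGFP, and overlay their green histograms at identical, unsaturated settings. Separation in both groups would justify a threshold, which I'd confirm on the microscope. Until then, I'll record my counts as myelomonocytic cells.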